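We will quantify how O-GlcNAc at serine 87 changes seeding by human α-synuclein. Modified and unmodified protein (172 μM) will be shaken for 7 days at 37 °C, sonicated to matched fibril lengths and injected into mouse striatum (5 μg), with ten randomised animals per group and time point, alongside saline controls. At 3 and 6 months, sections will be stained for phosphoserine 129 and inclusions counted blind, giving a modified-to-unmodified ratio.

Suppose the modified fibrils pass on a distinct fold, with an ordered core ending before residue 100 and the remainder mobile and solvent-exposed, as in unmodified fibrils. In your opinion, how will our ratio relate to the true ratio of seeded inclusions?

Injected fibrils act as templates that recruit the mouse's own α-synuclein into inclusions. Cellular kinases phosphorylate serine 129, largely after aggregation, and the antibody recognises that phosphate with its neighbouring residues. The stain therefore reports seeded inclusions provided that the C-terminal tail is accessible to both kinase and antibody.

This raises the question of whether the modified fibrils could transmit a fold that escapes phosphorylation, so that efficient seeding would look poor. For that to happen, the new fold would need to bury or immobilise the region around serine 129. In the structure you describe, the core ends before residue 100, leaving the site roughly 30 or more residues out along a mobile, solvent-exposed tail, just as in unmodified fibrils. The sugar at serine 87 is also far from the epitope, and it is carried by the injected seeds, whereas the inclusions are built mainly from mouse protein. There is thus no good reason to expect the two kinds of inclusion to stain differently. Any small or immature aggregates that the stain misses should be missed in similar proportion in both groups.

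I would expect your ratio to track the true ratio of seeded inclusions, within animal-to-animal sampling error. With dose and fibril length matched, a ratio of 0.3, for example, would mean about 70% fewer inclusions from the modified fibrils. Report it with a confidence interval at each time point, using animals as the replicates.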